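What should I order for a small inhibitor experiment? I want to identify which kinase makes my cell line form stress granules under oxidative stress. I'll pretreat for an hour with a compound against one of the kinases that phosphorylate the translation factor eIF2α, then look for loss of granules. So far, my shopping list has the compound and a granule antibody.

Add antibodies against phosphorylated eIF2α, total eIF2α and the nuclear protein HuR, plus knockdown reagents. In rat NRK-52E cells, the PKR inhibitor C16 (5 μM) eliminates granules with phosphorylation unreduced and shifts HuR into the cytoplasm. Should your compound share that behavior, counts would mislead you.

Test vehicle, compound, stress and both together under your conditions. Measure granules, phosphorylation and HuR's mean nuclear-to-cytoplasmic intensity ratio, which falls with relocation. Granule loss with steady phosphorylation cannot be credited to reduced eIF2α signaling. Name the kinase only after genetic confirmation.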